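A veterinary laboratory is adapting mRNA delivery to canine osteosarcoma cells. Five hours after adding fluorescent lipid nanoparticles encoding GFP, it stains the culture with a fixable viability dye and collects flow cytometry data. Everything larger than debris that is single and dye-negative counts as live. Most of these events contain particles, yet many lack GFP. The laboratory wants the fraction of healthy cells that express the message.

Suppose the particles damage a fraction d of singlets, which lose forward scatter and barely express despite near-normal uptake. The dye removes a fraction e of singlets, possibly only half of d. Damaged cells therefore form h = (d − e)/(1 − e) of the "live" gate, and measured positivity is the healthy value multiplied by (1 − h).

Evidence for incomplete staining is narrow, so check these cells. Back-gate particle-positive, GFP-negative events onto scatter, and stain an unfixed aliquot with propidium iodide and Annexin V. Consider delay or failed escape only for stain-negative cells in the main population.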